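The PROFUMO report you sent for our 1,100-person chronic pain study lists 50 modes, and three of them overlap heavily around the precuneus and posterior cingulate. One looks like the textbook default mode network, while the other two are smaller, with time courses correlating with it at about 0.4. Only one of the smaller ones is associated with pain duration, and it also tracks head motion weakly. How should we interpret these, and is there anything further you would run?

These are most likely default mode subsystems. PROFUMO can keep a broad network alongside overlapping modes for its parts, and correlations of 0.4 don't suggest duplicates. I'd treat the pain association as provisional until you've run these checks:

1. Inspect that mode's maps and spectra. Grey matter peaks and slow fluctuations support a neural source, while edge, ventricular or sagittal sinus weighting suggests artefact.

2. Adjust for motion, age, sex, site and medication, then drop the highest-motion 10%. A stable effect size is reassuring. Correct for all modes tested.

3. Model the three modes together to test specificity, examining amplitude and spatial maps separately, since overlapping modes can trade signal.

4. Refit in split halves and at about 100 modes with stochastic PROFUMO, checking that the extra modes aren't empty, as the classic version may keep only about 40. If the smaller mode doesn't recur, treat its association as unconfirmed. Avoid merging the three, since forcing distinct signals into one time course may create spurious connections.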